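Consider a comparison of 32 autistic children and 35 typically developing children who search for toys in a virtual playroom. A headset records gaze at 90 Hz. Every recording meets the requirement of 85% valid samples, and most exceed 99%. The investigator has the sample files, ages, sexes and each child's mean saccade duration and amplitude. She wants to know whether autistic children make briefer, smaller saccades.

These means come from events only about five samples long. When a child fidgets, a brief tracking gap can clip, split or erase a saccade, and long saccades are most exposed. The less well tracked group can therefore appear to make shorter movements, even when every recording passes exclusion.

For each task, calculate each child's percentage of invalid samples over the analyzed period. Compare groups with a rank-sum test and plot each outcome against loss. Then fit both models:

`outcome ~ group + age + sex`

`outcome ~ group + age + sex + percent_invalid`

Keep loss continuous, and report both group estimates and the loss slope with confidence intervals. Include the second model even if autism causes the fidgeting, because a clipped saccade remains a measurement error.

Call the difference robust to loss only if it survives adjustment. Otherwise, state that it cannot be separated from tracking quality, noting whether the estimate shrank or its interval widened. Adjustment can remove real differences if loss follows symptom severity, and it cannot rescue groups whose losses do not overlap.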